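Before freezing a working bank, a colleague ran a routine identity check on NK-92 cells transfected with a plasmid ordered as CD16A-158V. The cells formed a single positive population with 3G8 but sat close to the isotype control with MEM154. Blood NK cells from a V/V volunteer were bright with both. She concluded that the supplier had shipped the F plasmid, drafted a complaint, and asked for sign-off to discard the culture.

Keep the culture and hold the complaint. Correctly made 158V NK-92 cells can be plainly positive with 3G8 and still faint with MEM154. The likely reason, though it has not been tested directly, is that transfectants display much less CD16 than blood NK cells, with staining often lower by one or two orders of magnitude. The volunteer's cells confirm that the antibody is active, but say nothing about its sensitivity at the bank's receptor level.

She should extract RNA, make cDNA and sequence an amplicon spanning residues 48 and 158. Untransfected NK-92 belongs in the run because the host has its own FCGR3A, and a tube without reverse transcriptase will expose contaminating DNA. If the transgene reads V, the bank is the variant she ordered, however faint the stain.

To keep MEM154 in the identity check, she must first show repeatable separation of sequenced V and F NK-92 transfectants grown alike and with similar 3G8 brightness. For now, the record should state that CD16A is expressed and the variant awaits sequencing.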